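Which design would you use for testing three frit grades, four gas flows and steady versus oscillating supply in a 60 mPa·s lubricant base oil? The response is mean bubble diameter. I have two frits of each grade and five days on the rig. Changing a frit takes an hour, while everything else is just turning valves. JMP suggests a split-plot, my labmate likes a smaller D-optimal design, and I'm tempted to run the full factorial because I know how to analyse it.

Run the full factorial as a split-plot, but don't randomise supply. Mount each of your six frits once, clean and dry, and run all four steady flows before the four oscillating ones, randomising flow within each block. Oscillation can leave a frit making smaller steady bubbles, possibly until dried, probably by drawing viscous oil into the pores. Mixing the modes would then understate its effect.

That gives 48 runs for six hours of changeovers. A smaller D-optimal design mostly saves cheap valve turns, so it only wins if measuring the bubbles is very slow.

Use day one to establish imaging and settling times under steady flow, tuning the oscillator with the cell isolated. Then test two frits a day, pairing grades A and B, B and C, then C and A. Keep day five for remounting cleaned, dried frits and repeating runs. Give every frit the same soak and gas purge, and repeat its first setting just before oscillating, to check that drift is small beside the supply effect. Hold the oil within about 0.5 °C, since its viscosity changes roughly 5% per degree.

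The analysis needs just two additions to what you know. In JMP, fit grade, flow, supply and their interactions, then add frit nested within grade and its interaction with supply as random effects, using REML. Use one mean per run, from a few hundred bubbles, and take logs if the scatter grows with size.

Expect precise flow effects but rougher comparisons of supply and especially grades, which each have only three error degrees of freedom. If ranking grades is the main aim, a third frit of each will help more than extra runs.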